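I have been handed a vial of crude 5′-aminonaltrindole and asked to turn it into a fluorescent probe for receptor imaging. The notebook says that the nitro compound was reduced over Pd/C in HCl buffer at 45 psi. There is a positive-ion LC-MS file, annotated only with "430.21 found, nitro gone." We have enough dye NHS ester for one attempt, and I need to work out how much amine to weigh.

Before weighing anything, I must search that file for chlorinated amine. Hydrogenation in HCl can put chlorine on this scaffold, probably on the phenol ring, despite the reducing conditions. The byproduct still has its amino group, so it could consume dye and become a second fluorescent ligand. Disappearance of the nitro compound does not exclude it.

Replacing hydrogen with chlorine adds 33.96, so I will extract 464.17 and look for 466.17 coeluting at about one-third the height. I expect that pair, if present, at a different retention time from the target. I will also check 432.23 and 446.21 for over-reduction and hydroxylamine.

Support for this side reaction is limited, and I have no typical percentage to subtract. I need to estimate the level from our own chromatogram. If the pair is there, I will purify by preparative HPLC, recheck the fractions and calculate the charge from the clean amine, allowing for its salt form. Only then will I open the dye. For the next batch, I will request hydrogenation of the free base with acetic acid.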